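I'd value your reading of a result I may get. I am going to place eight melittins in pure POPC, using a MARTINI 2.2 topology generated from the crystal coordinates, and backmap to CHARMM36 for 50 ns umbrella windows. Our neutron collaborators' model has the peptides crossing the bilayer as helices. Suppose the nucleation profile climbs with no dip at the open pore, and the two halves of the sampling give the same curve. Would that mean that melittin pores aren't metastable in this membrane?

The detail that matters is the topology generated from crystal coordinates, because it carries a kinked secondary structure assignment. In cholesterol-free POPC, expect that preparation to give no metastable pore, while a continuous helix gives one and costs roughly 25 kJ/mol less to nucleate. Your windows are too short to erase the starting structures, and both preparations look converged. Matching halves therefore wouldn't show that the missing dip is a property of melittin.

Findings vary from lab to lab, so test this in your bilayer. Given the neutron model, adopt a continuous helix as the default, with 60° proper dihedrals and 400 kJ/mol force constants over the full backbone, ends included. Prepare three independent replicas of each assignment in the same way. After backmapping and 50 ns, compare the number and shapes of the peptides lining the pore, then calculate both profiles regardless.

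An imposed helix may itself give too low a value. Use it if the profiles match within replica error. If only one has a dip, report both and say that metastability depends on preparation.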